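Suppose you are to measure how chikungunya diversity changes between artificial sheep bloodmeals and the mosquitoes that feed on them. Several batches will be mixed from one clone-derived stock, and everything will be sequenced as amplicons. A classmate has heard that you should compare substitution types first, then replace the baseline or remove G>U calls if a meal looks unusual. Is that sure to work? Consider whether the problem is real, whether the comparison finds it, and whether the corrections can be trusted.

**1. Can a bloodmeal really overstate the diversity going in?**

Yes. For clone-derived chikungunya in heparinized sheep blood, a batch can carry a surplus of rare G>U calls, even when libraries are made without acoustic shearing. Expect such a batch to show three to four times the nucleotide diversity of an unaffected one, with little change in Shannon entropy. Bodies and saliva taken twelve days after feeding lack the surplus. Accepting that meal at face value would therefore exaggerate a loss of diversity or conceal a gain.

**2. Does comparing substitution types reveal the problem, and how is it done?**

Yes, and it uses reads you already have. Bring each meal and the mosquito samples sequenced with it to the same depth. Call variants under one set of rules, without excluding any type. Sort the calls into the twelve possible base changes, and divide each count by the number of covered sites bearing the starting base. Then view the samples side by side. Similarly low G>U everywhere means you keep the baseline, while a G>U peak in one batch makes its diversity suspect. The comparison neither removes the bias nor tells you where it came from.

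**3. Are replacement and filtering certain to give the right answer?**

No. Both are worth trying, but neither has been demonstrated to recover the true input diversity. The first choice is an unaffected meal from the same stock. The stock itself is an alternative if it passes the same comparison.

When neither is available, find the frequency range that holds the surplus and exclude G>U calls in that range from meals and mosquitoes alike. Filtering only the meals would measure the two sides by different rules. Real G>U variants in that range will be lost too, including ones that arose in mosquitoes. In that case, present filtered and unfiltered diversity, and base your conclusions on the changes found in both.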